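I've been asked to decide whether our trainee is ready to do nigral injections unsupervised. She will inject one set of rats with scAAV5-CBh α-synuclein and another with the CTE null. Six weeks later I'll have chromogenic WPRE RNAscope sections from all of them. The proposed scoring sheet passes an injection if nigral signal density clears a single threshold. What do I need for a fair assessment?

That threshold could fail her for something her hands didn't cause. The null gives lower density than the α-synuclein vector, even when dosed half again as high. It might make less RNA available, or the preparation might be less potent, but neither explanation is proven. Faintness alone therefore tells me little about her technique.

Before she starts, I'll match the stocks by droplet digital PCR and make sure replicate dilutions give consistent titers. That fixes the input, though the staining gap will remain. I'll then score where the signal lies and whether it covers the nigra.

Good spread could conceal a weak preparation, so I also want a few rats per vector taken before degeneration, to compare staining with tissue vector DNA. Equal DNA would support equal delivery without proving every genome active. Lower null DNA would send me to both the lot and her injections.

I won't have her compensate with more null, since some gliosis appears at 1.5 times the dose. If her placement and coverage are good and DNA agrees, I'll sign her off despite pale controls.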